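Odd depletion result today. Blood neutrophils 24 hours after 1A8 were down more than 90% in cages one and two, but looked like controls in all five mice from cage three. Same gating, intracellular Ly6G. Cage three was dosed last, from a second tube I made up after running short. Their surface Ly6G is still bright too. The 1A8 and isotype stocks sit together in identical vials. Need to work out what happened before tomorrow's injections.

My best bet is that I made up the second tube from the isotype stock. The failure follows the tube, and bright surface Ly6G suggests no 1A8 is bound, since it should mask staining with the same clone even if clearance fails. Next likeliest is that I left out the antibody or badly overdiluted it. Five missed injections in a row is unlikely.

Today I'll do the following.

1. I'll check my dilution notes and the volumes left in both stocks.
2. If any of tube two remains, I'll incubate untreated blood with it, then stain with fluorescent 1A8, alongside tube one or known 1A8, isotype and buffer. Real 1A8 should block staining.
3. If it doesn't block, I'll read its A280. The expected protein concentration points to isotype, while little or none means a dilution error.
4. If the tube is gone, I'll stain cage three's blood with anti-rat IgG. Uncoated neutrophils would support no effective 1A8 dose, while coated ones would point to poor clearance.

Tomorrow I'll make one batch from verified 1A8 with 20% extra, colour code the vials and box them separately. Cage three can restart with its own day zero and a bleed at 24 hours, provided the protocol and challenge timing allow. Otherwise I'll record the dosing error and replace those mice.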